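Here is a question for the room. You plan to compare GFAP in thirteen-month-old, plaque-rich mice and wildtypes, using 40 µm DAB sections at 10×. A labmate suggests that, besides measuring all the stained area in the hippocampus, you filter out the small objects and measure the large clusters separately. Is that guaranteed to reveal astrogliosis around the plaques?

A regional total can hide opposite changes in its parts. In mice like these, large GFAP clusters can expand while overall coverage slips below wildtype, so without the second measurement you could miss the response. Perhaps astrocytes gain GFAP near plaques and lose it elsewhere, or perhaps the wildtype sections simply stained more strongly.

But no, it isn't guaranteed. Different labs get different results, and you have to find out what your tissue does. The filter also selects only by size. Wildtype signal gets through it, so you need an amyloid co-stain to tie clusters to plaques.

Use it anyway. Process the genotypes together, blind yourself and fix one threshold. Measure each subregion, strip objects under 1400 µm² from the mask, and measure again. Then try three close thresholds, with cutoffs of 700, 1400 and 2800 µm². If the answer flips, lay the masks over the photographs and try fixing the segmentation or staining first. If clustered coverage stays higher while the total is level or down, report both and conclude that you have evidence of focal astrogliosis.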